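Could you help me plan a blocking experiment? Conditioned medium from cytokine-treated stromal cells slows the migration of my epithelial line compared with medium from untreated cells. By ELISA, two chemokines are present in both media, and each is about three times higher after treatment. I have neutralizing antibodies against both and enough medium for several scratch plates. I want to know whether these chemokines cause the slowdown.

Aim to bring the chemokines back to control levels. Your cells may need the normal amount to migrate, so a saturating antibody dose could replace an excess with a shortage. Closure would stay slow, and you would wrongly dismiss the chemokines.

The fraction to neutralize is roughly 1 − control/treated, or two thirds here, but this untested guide cannot give you a dose. Titrate in the scratch assay at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, adjusting for potency. Test the antibodies singly and together, with every dose in both media. Include isotype wells matched for total IgG and a serum positive control.

From percentage closure, calculate rescue as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). Choose the lowest dose that approaches 1 without slowing the control, and confirm it and its neighbors on independent batches. If controls slow and nothing rescues, try lower and intermediate doses.

Evidence for this bell-shaped response is thin, so check it by adding graded recombinant chemokines to control medium.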